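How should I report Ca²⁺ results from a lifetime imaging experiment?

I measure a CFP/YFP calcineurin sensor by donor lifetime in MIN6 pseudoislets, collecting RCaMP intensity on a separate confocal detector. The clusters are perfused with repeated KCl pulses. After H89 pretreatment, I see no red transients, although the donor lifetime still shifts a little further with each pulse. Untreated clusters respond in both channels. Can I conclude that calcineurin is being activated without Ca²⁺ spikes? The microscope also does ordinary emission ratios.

You first need a more sensitive Ca²⁺ measurement. A Ca²⁺-dependent enzyme that keeps time with your pulses suggests that spikes may be passing undetected.

Your optics do not change the indicator's affinity. Its bound fraction is roughly Cⁿ/(Kdⁿ + Cⁿ), where C is free Ca²⁺ and n is the Hill coefficient. Early RCaMPs have a Kd around 1 μM, about twenty times that of YC-Nano50. With n set to 2, going from 50 to 150 nM spans only about 2% of RCaMP's range, compared with 40% of YC-Nano50's.

Make two batches of pseudoislets from one passage. Keep your present sensors in the first, and put YC-Nano50 plus RCaMP in the second. That second batch must lack the calcineurin sensor, whose CFP and YFP would contaminate the YC-Nano50 signal.

Perfuse each batch with and without H89 on an identical KCl schedule, adding some exchanges of buffer alone. Stay with imposed pulses, since kinase inhibitors can disturb spontaneous oscillations. Treated clusters need H89 before the first pulse and in all subsequent solutions.

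Use ratio mode for YC-Nano50. Subtract background, divide yellow by cyan and normalize to baseline, then normalize RCaMP intensity to its own baseline. Check that both report every untreated pulse. In both conditions, call a spike when the YC-Nano50 ratio rises with a pulse, exceeds the buffer-only change and falls again.

Should only YC-Nano50 respond under H89, report that spikes persist undetected by RCaMP, specifying that you used parallel clusters. Should neither respond, verify that YC-Nano50 has room to rise from rest, for example with ionomycin, before saying that none were detectable.

Retain RCaMP for larger rises, because YC-Nano50 saturates and buffers Ca²⁺, and similar peaks can conceal different amplitudes. Support for this approach is limited and uncalibrated, so rely on your own controls. It also cannot exclude direct effects on RCaMP or distinguish PKA inhibition from H89's other actions.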